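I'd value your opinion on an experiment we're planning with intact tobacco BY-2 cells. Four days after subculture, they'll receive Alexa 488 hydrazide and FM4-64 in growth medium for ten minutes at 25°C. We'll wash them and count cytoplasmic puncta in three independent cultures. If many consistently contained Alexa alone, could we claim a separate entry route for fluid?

Your claim would depend on a label being missing, when that label has an enclosing layer to get past first. A negative then has two readings: the probe wasn't taken up, or it wasn't there to be taken. Serologists meet this with hepatitis E virus, whose membrane cloak hides the capsid and makes sera containing good antibodies seem ineffective.

Your enclosing layer is the wall, which may detain one dye longer than the other. Vesicles budding in the interval would be single-labelled even if there were only one route. You would underestimate shared traffic, and replicate cultures would simply repeat the error.

Dyes added together to walled cells need not reach the plasma membrane together. That is probably why, in Chara, a brief warm pulse gives under 60% overlap, whereas cold loading gives over 90%. In BY-2 it's only a suspicion, so test it. Chill for ten minutes, incubate with both dyes on ice for an initial 45 minutes, wash cold, and rewarm for 40, checking that the cells recover. Match the chase in your warm-loaded sample. If the Alexa-only puncta mostly vanish, call them a probable staining effect. If they remain, prolong cold loading to a plateau and check your FM4-64 detection limit before suggesting another route.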